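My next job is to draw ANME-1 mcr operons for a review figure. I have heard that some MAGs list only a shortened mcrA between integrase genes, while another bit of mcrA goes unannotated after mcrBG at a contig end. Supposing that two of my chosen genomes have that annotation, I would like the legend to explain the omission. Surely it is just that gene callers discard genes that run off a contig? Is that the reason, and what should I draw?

I should separate the observation from my explanation. The unannotated fragment does occur in several of these MAGs. The contig break is my best guess at why it gets missed, but gene callers often do report partial genes, so I would be overreaching to print that as the established reason.

The drawing depends on what is in the DNA. For both genomes, I will translate the stretch after mcrBG in six frames and compare it with a complete McrA. Then I will line up any match and the shortened gene against that protein. If they occupy the same positions despite their different neighbors, splicing the shortened gene onto mcrBG would depict an operon that the sequence does not support. One species does carry both a complete operon and a truncated copy on one scaffold, which makes two loci credible, though my bins might blend strains.

Wherever I find that overlap, I will draw the fragment beside mcrBG with a dashed continuation, put the integrase-flanked gene on its own line, and caption the fragment simply as absent from the original annotation.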